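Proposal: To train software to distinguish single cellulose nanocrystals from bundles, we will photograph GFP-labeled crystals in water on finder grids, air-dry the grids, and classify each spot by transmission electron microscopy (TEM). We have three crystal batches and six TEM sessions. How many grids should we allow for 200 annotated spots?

Review: The number depends on whether an object stays the same between being measured and being classified. Evaporation separates those steps here, and a shrinking film of liquid sweeps free particles into new places and groupings. A crystal that fluoresced alone may reach TEM in a clump. Your software would learn to call singles bundles, and extra grids would only supply more wrong annotations.

Deposit the crystals in 1% gelatin, which holds them apart and in place, preserves fluorescence and leaves them visible in TEM. Combine equal masses of 0.002 mg/mL crystals and 2% gelatin, hold at 45 °C for 15 minutes, and cool. Apply 5 µL, blot after 2 minutes, image promptly, and let dry without washing or staining. Use the first session to count spots per grid whose neighboring patterns agree in both images, then divide 200 by that yield.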